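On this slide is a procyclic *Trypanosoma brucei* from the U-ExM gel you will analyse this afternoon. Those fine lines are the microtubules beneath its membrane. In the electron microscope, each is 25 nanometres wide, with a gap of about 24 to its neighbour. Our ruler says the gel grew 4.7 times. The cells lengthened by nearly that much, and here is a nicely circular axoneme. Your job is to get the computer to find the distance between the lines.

You have probably multiplied fifty by 4.7 already and got 235. But tell the computer to look only there, and it will hand you a number while missing the lines. Expect them about 300 nanometres apart, as though this array had grown sixfold. That circular axoneme tells you about the axoneme. Another structure, with another composition, need not follow it.

So ask the image first. Find ten or so areas lying flat near the coverslip, and average just the slices through the array. Take the Fourier transform and look at right angles to the lines, all the way from 0.8 to two times your prediction. One over the frequency gives the period, so 3.3 cycles per micrometre means about 300 nanometres.

Now transform the strongest band back. Do you see the lines? Transform everything else back. Are they mostly gone? Good, now you may narrow the window around your own mean and spread. My 300 comes from limited evidence, so yours takes priority. Finally, divide your period by fifty and write that beside the gel factor.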